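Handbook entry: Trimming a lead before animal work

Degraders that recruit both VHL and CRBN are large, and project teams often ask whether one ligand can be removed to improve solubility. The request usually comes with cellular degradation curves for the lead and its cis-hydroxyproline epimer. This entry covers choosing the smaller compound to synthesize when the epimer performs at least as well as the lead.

1. Keep the VHL ligand for now. The epimer may build up more in cells and compensate through CRBN, concealing what trimming would cost.
2. Base the decision on the unmodified lead in matched wild-type and VHL-knockout cells, because this holds the molecule constant. Slower or less potent degradation in the knockout argues for retaining the arm.
3. Measure both compounds' CRBN engagement and calculate IC50(live)/IC50(lysed), since exposure must be established for each series. With equal lysed values, a lower epimer ratio suggests that greater availability flattered its curve.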